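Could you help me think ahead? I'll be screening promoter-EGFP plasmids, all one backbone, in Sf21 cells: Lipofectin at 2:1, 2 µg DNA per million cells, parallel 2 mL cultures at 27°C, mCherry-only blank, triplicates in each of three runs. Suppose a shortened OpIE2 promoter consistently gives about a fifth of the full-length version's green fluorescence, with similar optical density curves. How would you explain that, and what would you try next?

The obvious reading is that the shortened promoter is weaker because you removed sequence that helps drive transcription. Retaining about 20% suggests that the core promoter still works but has lost upstream activating elements. If the deletion also reaches the transcription start region or 5′ leader, poorer initiation or translation could contribute. The similar optical density curves argue against fewer cells or toxicity as the cause.

What could undo this is unequal DNA delivery, since Lipofectin transfections vary between cultures and the mCherry-only blank corrects only for background. But the short construct would have to be delivered roughly five times less effectively, again and again, across nine cultures in three runs. Ordinary variation between parallel wells is usually tens of percent and does not keep favouring the same plasmid. The backbone, DNA dose and lipid ratio are shared, and a few hundred bases make little difference to uptake or to the number of plasmid copies added. Delivery may shift the exact ratio, but it is not a credible explanation for a gap this large and consistent.

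Next I would map the lost activity. Make three or four intermediate truncations across the deleted region, keeping the junction with EGFP identical, and run them alongside the full-length and short versions. Compare blank-subtracted fluorescence per unit optical density over the same time window, expressed relative to full-length within each run. A sharp drop between neighbouring constructs locates an important element, whereas a gradual decline suggests several contributing sites. Then add the candidate segment back to the short promoter, and mutate it in the full-length one, to see whether it restores activity and whether it is required.

The straightforward explanation holds: the shortened OpIE2 has about a fifth of the full-length activity in Sf21 cells. Use the full-length version for yield, and keep the short one for applications that need lower expression.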